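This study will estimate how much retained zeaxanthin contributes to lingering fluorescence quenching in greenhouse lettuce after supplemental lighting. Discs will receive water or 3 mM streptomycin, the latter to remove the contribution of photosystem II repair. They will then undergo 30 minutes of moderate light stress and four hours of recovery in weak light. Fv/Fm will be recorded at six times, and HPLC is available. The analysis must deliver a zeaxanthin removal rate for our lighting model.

We will measure pigments in both treatments at every time, even if their Fv/Fm values agree. Streptomycin can delay epoxidation without added photoinhibition, apparently indirectly, although the epoxidase is nuclear-encoded. A rate from treated discs could therefore be too slow for ordinary lettuce.

We will compare declines in 100 × (zeaxanthin + 0.5 × antheraxanthin)/(violaxanthin + antheraxanthin + zeaxanthin), using pilot variance to set replication that resolves about ten percentage points. Evidence for the effect is limited, so this comparison will test it in lettuce. The model will use the rate from water-treated discs.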